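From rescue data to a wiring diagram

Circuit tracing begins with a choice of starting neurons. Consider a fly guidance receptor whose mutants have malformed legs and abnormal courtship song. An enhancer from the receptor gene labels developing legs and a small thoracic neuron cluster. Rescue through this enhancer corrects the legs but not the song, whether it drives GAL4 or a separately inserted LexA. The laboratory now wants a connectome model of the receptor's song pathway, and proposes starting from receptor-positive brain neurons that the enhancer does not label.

The whole model would rest on excluding the thoracic cluster, and these data do not yet exclude it. A transgenic copy of a gene's enhancer can disrupt a behavior even in an otherwise normal animal. Anatomy may then recover while behavioral rescue is entirely concealed. Moving the same fragment to a new site with a new activator can simply reproduce the error.

Before tracing, record song from males that have normal receptor function and carry each driver without an effector. Use as many driver copies as in the rescue, and compare with noncarriers of matching background. Everything else depends on this test, and inspecting legs is no substitute for it.

Should both constructs disturb song, their shared enhancer is the leading suspect. Test a different enhancer in the same vector and landing site to help exclude vector effects. Reassess the rescued mutants against driver-only males as well as wild type. Where the driver itself spoils song, failed rescue offers no reason to prefer brain to thorax.

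The starting neurons must then be identified independently. Select a driver from an unrelated locus, preferably a sparse one, and demonstrate overlap with the thoracic cluster by endogenous reporter or intersectional labeling. Confirm that it is harmless alone. Repeat rescue and knockdown with the same effectors, omitting the suspect fragment from every genotype. Restored song, together with defective song after knockdown, supports action within the new pattern. Determine which of those cells express the receptor before entering them in the model.

Earlier intersection and subtraction experiments need the same scrutiny. Those containing an interfering fragment can supply anatomy and data on unaffected traits, but cannot assign neurons a role in song.

When driver-only males sing normally, the brain neurons become reasonable candidates, alongside explanations involving timing, dose, isoform or background. Interference has been established for only one fragment and behavior, and its mechanism is unresolved, so it must be tested in each case.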